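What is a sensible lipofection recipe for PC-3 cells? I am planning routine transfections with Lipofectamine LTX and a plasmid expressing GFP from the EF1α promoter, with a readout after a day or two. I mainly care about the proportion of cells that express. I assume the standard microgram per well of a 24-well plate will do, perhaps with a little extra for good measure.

Go down to 0.1 µg, and keep all of the lipid. These cells react strongly to foreign DNA, and the standard amount actually leaves fewer of them expressing. With your combination, expect roughly seven cells in ten to turn green at the low dose, compared with four in ten at a microgram.

Plate 50,000 cells per well. Complex 0.1 µg of plasmid with 2.75 µL of LTX for each well and add it to the cells, for which serum-free medium is workable. Read the positive fraction between 24 and 48 hours.

Two habits are worth resisting. One is reducing the reagent in proportion to the DNA. The gain probably comes from milder activation of innate defenses, but the higher lipid-to-DNA ratio could be responsible, and keeping the full volume secures it either way. The other is padding the mix with carrier DNA, which may take the gain away.

Recheck the dose when you change cells, reagent or construct. For the setup you describe, make 0.1 µg with full lipid your default.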